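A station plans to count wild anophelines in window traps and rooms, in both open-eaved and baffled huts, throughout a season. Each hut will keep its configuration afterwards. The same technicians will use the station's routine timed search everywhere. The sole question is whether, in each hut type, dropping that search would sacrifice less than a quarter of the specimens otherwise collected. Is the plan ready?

Searchers always miss some mosquitoes, but that is harmless here, since the routine search is exactly what is being valued.

A subtler concern is that the divisor may differ with treatment, making a loss in one place resemble a gain in another. Ultraviolet light on one face of a mouse ear lowers deep pigment on the other, so their ratio overstates the darkening. Baffles can likewise enlarge a trap's share merely through lower room counts. Evidence across laboratories is inconsistent, and anyone claiming better capture should check the counts.

That may well happen in these huts, but the station makes no such claim. If a trap holds 80% of the collection, omitting the search loses 20%, whether baffles filled the trap or kept the room empty. The plan is ready. Calculate trap/(trap + room) for each hut type, and drop the search where the share is convincingly above 75%.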